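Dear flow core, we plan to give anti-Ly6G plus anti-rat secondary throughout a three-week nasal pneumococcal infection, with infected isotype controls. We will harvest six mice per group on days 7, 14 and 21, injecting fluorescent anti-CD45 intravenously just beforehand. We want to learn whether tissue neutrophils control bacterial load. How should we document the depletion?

Blood cells contaminating the digest are the usual worry, but your intravenous label lets us exclude them.

We are more concerned that one category will cover unlike members. A large effect in some is then watered down by the rest. The Canadian FRAX fracture calculator has this problem: it records previous fractures as yes or no, and so underestimates risk in people who have had several.

Your broad category is "neutrophil", which in the nose includes Siglec-F+ and Siglec-F− cells. If mainly one kind disappears, the total will look mediocre, and you might dismiss an informative experiment as a failure.

Over weeks, this treatment can suppress the Siglec-F+ cells more consistently. Nobody knows why, and other labs' findings are mixed, so we should check in your mice. We will stain surface Siglec-F, then fix, permeabilise and stain Ly6G. Live CD11b+ Ly6G+ cells lacking the intravenous label will be divided using a Siglec-F fluorescence-minus-one control. For every harvest, report each subset's percentage, absolute count and depletion against that day's controls, alongside the total.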